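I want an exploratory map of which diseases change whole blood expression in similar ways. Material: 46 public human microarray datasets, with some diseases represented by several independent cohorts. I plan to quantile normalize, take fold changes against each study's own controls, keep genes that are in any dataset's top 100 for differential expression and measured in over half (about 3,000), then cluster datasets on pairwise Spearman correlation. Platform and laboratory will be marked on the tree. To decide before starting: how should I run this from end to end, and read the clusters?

Taking fold changes within studies removes most platform and laboratory baselines, and Spearman correlation tolerates differences in dynamic range. The top-100 cutoff is arbitrary and could in principle shape the tree. However, every correlation uses about 3,000 genes, of which any dataset nominates at most 100. Blood genes move in large coordinated modules, so a different cutoff would mostly sample the same programmes again. Weak branches may move, but the main groups are unlikely to.

Interpretation needs a little more care, because whole blood expression reflects both cell proportions and regulation within cells. Neutrophil increases or interferon responses may unite diseases with quite different causes. That is still real similarity for an exploratory map, although it does not establish a shared cause.

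The plan can proceed as designed. Remove poor arrays and duplicated subjects, including controls shared between datasets, then confirm log scaling, normalize within each study and collapse probes to genes. Check that cases and controls were not processed in separate batches, calculate log fold changes in a consistent direction, and apply one ranking rule throughout. Correlate each pair over its shared genes, leaving missing values unfilled, and cluster on one minus the correlation with average linkage. Resampling subjects will give branch support, and reruns at 50 and 200 genes will cheaply document stability.

Read the replicated diseases first, since cohorts that join across platforms and laboratories anchor the map. Then treat stable mixed-disease clusters as shared blood responses, identifying the genes behind each. Placements resting on one cohort or laboratory remain provisional.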